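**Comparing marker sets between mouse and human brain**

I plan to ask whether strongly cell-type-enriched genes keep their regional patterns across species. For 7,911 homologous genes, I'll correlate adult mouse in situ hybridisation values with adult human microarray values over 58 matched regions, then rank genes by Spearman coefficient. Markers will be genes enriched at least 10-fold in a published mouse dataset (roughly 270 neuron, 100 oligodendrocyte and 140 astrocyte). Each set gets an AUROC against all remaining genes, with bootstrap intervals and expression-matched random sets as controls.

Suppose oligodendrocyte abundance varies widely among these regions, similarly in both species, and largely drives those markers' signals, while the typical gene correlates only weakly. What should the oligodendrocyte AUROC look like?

The oligodendrocyte AUROC should be well above 0.5, plausibly around 0.8 to 0.9 as a rough estimate, with a bootstrap interval clear of chance and a value above the expression-matched random sets.

Both platforms measure expression across a mixture of cells. A gene expressed mainly in oligodendrocytes will therefore read high in heavily myelinated regions and low in regions with few oligodendrocytes. If that abundance varies widely and orders the 58 regions similarly in both species, each marker inherits much the same regional ranking in mouse and human, giving a high Spearman coefficient. Using ranks also means that the two platforms need not share a measurement scale.

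The AUROC is the probability that a randomly chosen marker has a higher coefficient than a randomly chosen remaining gene. With the typical gene correlating weakly, the markers will win most of those comparisons. The value will fall short of 1 because some markers will have poor probes or species-specific regulation, and some background genes will have strongly conserved patterns of their own.

The 10-fold cutoff is arbitrary, so could the result depend on it? That would require genes near the cutoff to behave very differently from the rest, whereas here they follow a common abundance signal. A stricter cutoff would give fewer, purer markers and a wider interval, while a looser one would dilute the signal somewhat. Neither should bring the AUROC near chance, and strongly enriched genes are the ones your question is about.

Matched random sets should sit much nearer 0.5, perhaps slightly above it if well-expressed genes are measured more reliably. The markers' advantage over those sets would mean that their regional patterns are conserved, reflecting the similar distribution of oligodendrocytes in the two brains.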